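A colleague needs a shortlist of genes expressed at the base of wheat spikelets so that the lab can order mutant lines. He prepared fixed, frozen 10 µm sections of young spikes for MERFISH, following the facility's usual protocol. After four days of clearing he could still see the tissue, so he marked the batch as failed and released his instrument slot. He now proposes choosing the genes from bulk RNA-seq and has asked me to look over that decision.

Writing off this batch would cost the shortlist its spatial evidence when the slides may be perfectly usable. Young wheat spikes need not turn transparent to decode well. What he sees is probably cell wall, which clearing is not designed to remove.

He should keep the slides in enzyme-free buffer and rebook promptly. On the day, he should inspect autofluorescence at 10× in the DAPI channel, photobleach for 3 hours if it is strong, and then apply DAPI and PolyT. Successful staining, with nuclei standing clear of a dim background, justifies a run.

For future batches, he should also take matched images on either side of an initial 3–8 hour photobleach in 70% ethanol, before hybridizing, so that he can tell whether background fell. Proteinase K clearing should last one day at 47 °C, with a hold of one to four days at 37 °C without enzyme.

No firm limit for acceptable background exists, so he should check blank barcodes, counts per cell and the placement of known markers before ranking genes and ordering seed.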